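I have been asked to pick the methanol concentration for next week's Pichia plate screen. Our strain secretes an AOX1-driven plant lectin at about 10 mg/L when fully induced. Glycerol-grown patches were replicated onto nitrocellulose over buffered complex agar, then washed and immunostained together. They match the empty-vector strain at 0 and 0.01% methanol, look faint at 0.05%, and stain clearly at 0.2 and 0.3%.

I would distrust a methanol series like this with a strain secreting grams per liter. Such a strain can be fully dark with no methanol added, probably because even its uninduced output saturates the stain. Ours makes about a hundredth as much, however, and its uninduced patches look like the empty-vector control. The signal starts at background and climbs with dose, so I can read it as an ordinary induction response. I will pour the screening plates with 0.2% methanol, the lowest dose that stained clearly, and keep the same controls.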